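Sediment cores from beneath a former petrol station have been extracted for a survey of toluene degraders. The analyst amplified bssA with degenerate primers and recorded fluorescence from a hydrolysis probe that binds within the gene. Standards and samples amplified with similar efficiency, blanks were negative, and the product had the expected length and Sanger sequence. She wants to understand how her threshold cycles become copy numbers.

After n cycles at efficiency E, N starting copies become N(1 + E)^n. A fixed fluorescence threshold therefore gives Cq = b + m log10(N), with b and m fitted from standards.

N represents whatever generates fluorescence. With SYBR and broad primers, that can include unrelated environmental products hidden behind a convincing band and Sanger read, which calls for deep sequencing and uncontaminated comparisons. Here fluorescence requires an internal probe to bind, so unrelated products stay essentially dark. She can calculate N = 10^((Cq − b)/m) and scale to sediment mass as usual.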